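A standard recording from fruit fly larvae is meant to reveal which genes a nerve needs to boost its output when muscle receptors are partly blocked. It's customarily done in low calcium. Some mutants fail completely there, yet compensate at physiological calcium, for reasons nobody knows.

Now take fat cells adapted to 31°C. Measure them and their controls at that temperature, and the adapted cells have the higher maximal respiration. Measure both at the customary 37°C, and the advantage can disappear, again unexplained. Each time, a real ability is hidden because everyone sat the test under a single conventional condition.

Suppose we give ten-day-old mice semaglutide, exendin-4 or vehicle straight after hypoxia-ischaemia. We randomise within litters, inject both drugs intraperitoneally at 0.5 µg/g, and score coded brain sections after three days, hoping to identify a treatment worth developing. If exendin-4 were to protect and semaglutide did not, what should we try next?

You might suggest more animals, or better delivery to the brain. But notice that we've sampled two different agents at one setting, and whichever lies further from its own best range will look feebler than it is. Our dose corresponds to the low calcium or the warm assay, and semaglutide to the mutant or the cool-adapted cells. We risk calling it inactive.

Which way should we move? That takes knowledge of these animals. In injured pups, this much semaglutide can cause rapid, lasting hypoglycaemia and extra deaths, whereas exendin-4 doesn't. Low glucose worsens brain injury, and probably cancels the benefit.

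So first measure blood glucose in injured pups from every arm, at baseline, 30 minutes, 2 hours and 24 hours. Then test vehicle and single semaglutide doses of 0.25 and 0.5 µg/g, each with and without oral glucose, starting at 2 mg/g. If hypoglycaemia is the mask, correcting it should reveal protection relative to vehicle plus glucose.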